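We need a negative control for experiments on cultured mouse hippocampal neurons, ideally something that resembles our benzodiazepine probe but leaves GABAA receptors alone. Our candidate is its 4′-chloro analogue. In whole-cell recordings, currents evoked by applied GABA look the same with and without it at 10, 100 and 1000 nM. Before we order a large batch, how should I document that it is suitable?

Approving it now could give you a "negative control" that acts on the receptor twice. Potentiation through the classical benzodiazepine site can balance inhibition elsewhere, particularly with a 4′ halogen on the pendant phenyl. A quick diazepam competition test could compound the error by making that inhibition look like antagonism.

What you most need is a complete curve with the classical site blocked. Apply roughly 1–3000 nM analogue, alone and with 3 µM flumazenil. Work near your neurons' GABA EC10 and pre-apply both drugs. Establish that flumazenil removes diazepam potentiation in these cultures, and move to fresh cells if the analogue washes out badly.

At every concentration, work out two ratios:

A = I(GABA + analogue) / I(GABA)

B = I(GABA + flumazenil + analogue) / I(GABA + flumazenil)

Correct each against controls recorded on the same schedule, because rundown also shrinks currents. Use at least four independent cultures, and accept inhibition only when it is concentration-dependent and the plateau's confidence interval excludes 1.

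If A stays level while B drops, choose another control. Document no net modulation alone, with inhibition unmasked by flumazenil, consistent with opposing actions. Reject it also if both drop similarly, which indicates inhibition independent of the classical site, or if only A climbs, which indicates potentiation through it. Should both climb, more flumazenil will help distinguish competition from a second site.

If both stay level, record no detectable modulation under your conditions and proceed to diazepam competition, since a silent binder could still interfere with your probe.

The evidence for masking is narrow, comes from α1β2γ2 receptors, and does not identify the inhibitory site. Your neurons contain a mixture of subtypes and may differ. You can check a drop in B using recombinant receptors without a functional benzodiazepine site, where the analogue should inhibit by itself.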